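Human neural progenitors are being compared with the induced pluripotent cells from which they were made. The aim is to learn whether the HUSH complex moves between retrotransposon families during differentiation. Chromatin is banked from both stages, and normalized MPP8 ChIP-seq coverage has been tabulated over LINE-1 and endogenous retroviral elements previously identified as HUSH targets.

An antibody recovers its protein whichever complex holds it. MPP8 belongs to HUSH but also associates with KRAB zinc finger–TRIM28 complexes, so its signal at a locus is approximately M = H + I, the HUSH contribution plus independent binding.

Between stages, ΔM = ΔH + ΔI. Whenever the independent gain exceeds the HUSH loss, MPP8 rises as HUSH departs. Choosing known targets ensures that H was present, but does not make I zero, particularly at TRIM28-bound LTRs.

Two unknowns require a second measurement. TASOR defines HUSH and tracks H, so profile it at both stages, preferably endogenously tagged. Map TRIM28 to locate where I is likely to matter. Group elements by TRIM28 occupancy, keep LINE-1 apart from LTRs, and compute log2(progenitor/pluripotent) for each subunit. Take the HUSH result from TASOR. If MPP8 also rises at TRIM28 sites lacking TASOR, that supports a change in I.

The discrepancy is known from mouse embryonic stem cells and has no general correction factor. Your paired profiles will show whether it occurs in these human cells.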